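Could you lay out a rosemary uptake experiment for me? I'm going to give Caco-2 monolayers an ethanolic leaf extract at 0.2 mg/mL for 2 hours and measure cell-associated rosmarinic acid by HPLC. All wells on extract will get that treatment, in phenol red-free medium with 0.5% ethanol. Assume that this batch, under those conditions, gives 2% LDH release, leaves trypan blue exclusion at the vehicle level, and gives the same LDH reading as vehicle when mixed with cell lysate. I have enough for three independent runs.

Your only working dose is the very dose that passed, at the exposure time you will use. Plant extracts can mislead when a clean result at a high concentration is used to approve lower ones, since leakage can peak partway down the range. You are making no such inference. The lysate result shows that the extract is not masking LDH, and trypan blue independently supports intact membranes. Go ahead at 0.2 mg/mL.

1. Grow the monolayers to the same age as those used for the tolerance measurements. For each run, assign three wells to extract and three to vehicle, along with your usual assay controls.

2. Prepare the dosing medium from the same batch, in the same way, with 0.5% ethanol in both treatments. Keep an aliquot so that you can measure the starting rosmarinic acid concentration.

3. Rinse the cells with warm medium, add equal volumes of the treatments, and incubate for 2 hours at 37 °C. Stagger the additions so that every well gets the same exposure.

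4. Put the plate on ice, collect the medium, and wash the monolayers quickly three times with ice-cold buffer.

5. Scrape each well into a fixed volume of cold water and homogenize it. Reserve a measured portion for protein determination.

6. Add your internal standard to the remainder, extract with acidified methanol, and centrifuge to remove protein. Keep the samples cold and dark until injection.

7. Quantify rosmarinic acid against standards prepared in untreated cell extract, using the vehicle wells as blanks.

8. Correct for the portion set aside, and divide the amount in each well by its total protein. Average the three wells within each run.

Report the mean and spread of the three runs as cell-associated rosmarinic acid per milligram of protein, and describe 0.2 mg/mL for 2 hours as a tolerated exposure.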